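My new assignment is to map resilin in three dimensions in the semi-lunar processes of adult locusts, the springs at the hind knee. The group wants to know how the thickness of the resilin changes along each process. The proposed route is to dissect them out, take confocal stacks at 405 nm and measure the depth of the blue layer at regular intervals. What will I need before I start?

I need evidence that the layer I measure is resilin. In the pleural arches of adult froghoppers and planthoppers, chitinous cuticle emits blue under 405 nm light. If locust cuticle does likewise, my layer could come out too thick.

Acridine Orange outlines resilin in those arches. Neither its selectivity nor the difficulty of separating the materials is established for locusts, so I will start with it and verify it.

After removing muscle, without proteinase K or collagenase, I will photograph each unstained process under wide-field ultraviolet through a DAPI set. Then comes an overnight soak in 0.01 mg/ml Acridine Orange in PBS plus 1% Triton X-100, followed by ethanol dehydration and methyl salicylate. I will record dye at 488 nm (520–580 nm emission) and cuticle at 405 nm (410–465 nm emission).

One process will stay unstained, with the same mountant and settings, to show the background. I will take thicknesses from the dye channel, provided the stained layer stands well above that background and agrees with the ultraviolet picture.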